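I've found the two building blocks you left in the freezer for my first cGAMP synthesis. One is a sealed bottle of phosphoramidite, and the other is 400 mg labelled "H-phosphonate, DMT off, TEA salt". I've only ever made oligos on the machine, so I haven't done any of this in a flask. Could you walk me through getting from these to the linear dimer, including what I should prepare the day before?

You'll pretreat, couple, oxidize and detritylate in one flask. Your 400 mg is roughly 0.6 mmol, but check the molecular weight and that both isomers match the cGAMP linkage you want.

The day before, check the H-phosphonate by phosphorus NMR. Oven-dry the glassware and put fresh acetonitrile over activated 3 Å sieves.

Start with acid and pyridine even though the DMT is off, because the TEA salt may otherwise dissolve and couple poorly. Dissolve it in 7 mL of dichloromethane, then add 0.11 mL of water and 7 mL of 6% dichloroacetic acid in dichloromethane. After 10 minutes, add 0.87 mL of pyridine, evaporate and coevaporate three times with anhydrous acetonitrile. Don't wash the residue, since the leftover pyridinium salt probably serves as your activator.

Check that it dissolves in 1.5 mL of dry acetonitrile under argon. Let the amidite warm before opening, then dissolve 1.3 equivalents (about 0.77 g) in 4.5 mL of acetonitrile and syringe it in. After 10 minutes, check an oxidized drop by LC-MS, adding 0.3 equivalents more amidite if needed.

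Add 0.33 mL of 5.5 M tert-butyl hydroperoxide in decane and stir for 30 minutes. Avoid the machine's iodine, which would oxidize the H-phosphonate. Cool, quench with aqueous bisulfite and concentrate.

Dissolve in 10 mL of dichloromethane with 0.1 mL of water, then add 10 mL of 6% dichloroacetic acid in dichloromethane. After 10 minutes, quench the orange solution with 6 mL of pyridine and concentrate. That is your linear dimer, best cyclized the same day.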